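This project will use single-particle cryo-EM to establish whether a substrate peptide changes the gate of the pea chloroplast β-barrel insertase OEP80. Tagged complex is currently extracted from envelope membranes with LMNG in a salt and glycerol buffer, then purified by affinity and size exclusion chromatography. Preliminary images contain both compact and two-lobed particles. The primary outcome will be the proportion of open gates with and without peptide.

Oligomeric state will be resolved before gates are scored. Two-lobed particles may be artificial dimers whose contacts favor opening. Pooling them could disguise a change in pairing as a peptide effect, while excluding them would waste sample.

Unless the pairs prove native, one membrane batch will be divided for cold purification with either no arginine or 200 mM arginine at matched pH. Treatment will begin at solubilization and continue through affinity elution. Neither arm will receive arginine during size exclusion.

We will estimate the monomer fraction on blue-native gels as monomer band intensity divided by the summed intensity of all bands of the complex. Both eluates and final concentrates will be assessed, because benefit in this chloroplast system is unestablished. We will select the lowest dose yielding predominantly monomers with a complete subunit pattern on SDS-PAGE.

If enrichment is inadequate, a thermal stability and aggregation screen will nominate replacement additives for the same extraction test. Residual dimers will be counted during two-dimensional classification and reported separately. Only single complexes will enter the peptide comparison.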